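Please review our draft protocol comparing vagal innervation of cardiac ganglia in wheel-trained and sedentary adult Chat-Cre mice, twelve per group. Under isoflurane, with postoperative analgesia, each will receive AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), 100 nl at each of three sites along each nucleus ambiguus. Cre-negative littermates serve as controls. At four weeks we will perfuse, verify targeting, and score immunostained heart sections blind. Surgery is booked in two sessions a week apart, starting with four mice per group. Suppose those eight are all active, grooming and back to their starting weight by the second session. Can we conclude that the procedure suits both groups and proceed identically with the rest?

I need to work out what a healthy mouse at one week actually tests. Six brainstem injections could cause bleeding, respiratory depression or difficulty swallowing, but those should appear within days, as should trouble with anaesthesia or pain. Normal activity, grooming and weight in all eight would be reasonable reassurance about surgery in both groups, although four per group cannot exclude uncommon complications.

The vector runs on a different clock. Expression is still climbing at one week and approaches its plateau at around three to four. Each side receives 300 nl, or 6 × 10⁹ genomes, with a strong promoter driving tdTomato. Fluorescent reporters are often well tolerated, but high copy numbers and sustained expression can injure neurons over weeks. I don't know whether this dose crosses that threshold in nucleus ambiguus, though it is high enough that I can't dismiss it.

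Does Cre dependence protect me? It restricts expression to cholinergic cells, but here those include the motor neurons of the pharynx, larynx and oesophagus as well as the cardiac vagal neurons. With bilateral injections there is no spared side, so delayed injury could cause dysphagia, aspiration and weight loss. Milder injury could strip the very cardiac terminals being counted. Cre-negative littermates would not reveal this because they make essentially no reporter, and neither blind scoring nor correct targeting would rescue the measurement.

On the present schedule, the remaining sixteen mice would be injected before any such problem was likely to show. Waiting costs three to four weeks, and because both sessions contain both groups, the delay need not confound the training comparison.

I would not conclude that the procedure is suitable yet, since delayed toxicity remains a real, untested risk. I would postpone the second session until the first eight reach four weeks, following their weight, feeding and breathing throughout and examining the planned brainstem sections for loss or degeneration of ambiguus neurons. If both are clean, I would proceed identically, and otherwise lower the titre.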